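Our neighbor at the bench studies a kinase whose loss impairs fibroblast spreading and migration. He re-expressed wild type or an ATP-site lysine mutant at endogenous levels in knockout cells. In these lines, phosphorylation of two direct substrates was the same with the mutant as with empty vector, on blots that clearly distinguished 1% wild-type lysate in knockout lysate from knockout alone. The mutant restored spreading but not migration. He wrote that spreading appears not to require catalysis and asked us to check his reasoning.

The telling detail is that his blots can see 1% of the wild-type signal, and the mutant still adds nothing above empty vector on either substrate. He has shown it to be inactive, to a tight limit, in the cells used for the experiment.

Split results become hard to read when a mutant retains activity that nobody has measured. The LKB1 lysine mutant K78I, for example, reportedly keeps roughly a tenth of its activity and can restore some functions while failing at others. That behavior cannot be assumed for lysine mutants of other kinases. Measurement settles the question, and he has made the measurement. The standard interpretation applies, and he can proceed as follows.

1. He should average cell area and migration speed within each independent experiment, then confirm that wild type clearly differs from empty vector for both. Without that separation, there is no defect against which to judge rescue.

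2. He should calculate (mutant − empty vector)/(wild type − empty vector) for each readout and report a confidence interval. Values near one indicate full rescue, and values near zero indicate none.

3. He should show the expression blot, the substrate blots and the dilution standard with these scores, and state the detection limit in the legend.

4. He should check localization and known partner binding before attributing the migration defect to lost catalysis, because structural damage can also prevent rescue. Restoring migration in knockout cells with a constitutively active substrate would strengthen that separate claim.

His sentence about spreading can stand. A mutant with no detectable activity in a sensitive assay restores the phenotype at normal protein levels, which supports a noncatalytic role. There is no reason to delay the manuscript to build a second inactive allele.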